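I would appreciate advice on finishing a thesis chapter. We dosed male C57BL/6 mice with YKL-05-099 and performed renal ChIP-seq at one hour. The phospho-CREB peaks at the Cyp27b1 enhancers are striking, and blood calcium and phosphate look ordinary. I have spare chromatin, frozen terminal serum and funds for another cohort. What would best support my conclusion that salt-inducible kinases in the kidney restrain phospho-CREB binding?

Measure parathyroid hormone (PTH) in that frozen serum first, comparing drug with vehicle. YKL-05-099 can elevate PTH without noticeably shifting calcium or phosphate, and PTH activates protein kinase A, which phosphorylates CREB. Your peaks could therefore reflect a full hormonal response. This rise has not appeared in everyone's hands, so test for it directly.

In the new cohort, follow PTH and the Cyp27b1 suppressor FGF23 between 30 minutes and 24 hours, with bleeds at one and three hours. Include SK-124, which is structurally distinct, and check that it does not elevate PTH. Add matched vehicles and a PTH injection group. Collect inhibitor kidneys at one hour, but PTH kidneys at 30 minutes, before that signal fades.

Immunoprecipitate CRTC2 alongside phospho-CREB, including from your spare chromatin. Divide each enhancer's normalized density by its vehicle value, watching for tiny denominators. If both drugs bring in CRTC2 but phospho-CREB follows PTH, your chapter should argue that these kinases restrain CRTC2 and that the phospho-CREB gain is likely secondary. Blocking PTH signaling would test that interpretation.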